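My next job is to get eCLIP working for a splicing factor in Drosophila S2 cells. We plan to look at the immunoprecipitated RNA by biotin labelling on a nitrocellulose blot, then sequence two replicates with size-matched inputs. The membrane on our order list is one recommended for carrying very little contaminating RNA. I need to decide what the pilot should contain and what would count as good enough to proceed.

A membrane that brings little RNA of its own can still show label from my sample without any crosslinking. In human HepG2 and K562 eCLIP, unirradiated immunoprecipitates give roughly a tenth of the crosslinked signal on affected nitrocellulose, and a low-contaminant product can show more than another. A smear alone therefore won't tell me how much depends on UV. Those levels may not carry over to fly cells, so I will start from the human procedure and measure my own.

1. I will split one culture into equal portions, crosslink one, and immunoprecipitate from both identically.

2. I will ligate pCp-biotin in place of the RNA adapter. The human-cell amounts are 500 pmol for 20 million cells, or half reactions for 4 million.

3. I will run the samples on one gel, transfer to the membrane we intend to use, and take an unsaturated chemiluminescent image.

4. Within the region I would excise, I will divide the no-UV signal by the crosslinked signal.

5. If the result is above about 0.2, I will also make libraries on a lower-background product. That number is a prompt to look further, and isn't a proven predictor of library quality.

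6. In that event, I will normalize each library to its size-matched input and ask whether fold-enrichments and significant peaks agree across products about as well as replicates do on one. If they do, the original membrane stays.

The mistake I most want to avoid is abandoning the membrane just because the control is visible. In the human cells, normalized enrichments generally agree despite this background, and a replacement might put more of its own RNA into my libraries, especially the inputs. If the control is faint and the crosslinked smear is clear, I will go ahead with both replicates on the product we chose.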